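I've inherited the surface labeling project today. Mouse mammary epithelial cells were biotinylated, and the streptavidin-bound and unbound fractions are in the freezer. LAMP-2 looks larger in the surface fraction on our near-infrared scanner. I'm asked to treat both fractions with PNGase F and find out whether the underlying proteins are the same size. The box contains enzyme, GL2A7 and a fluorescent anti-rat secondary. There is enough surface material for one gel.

With only one gel, I have to settle the primary antibody first. GL2A7 is liable to stop detecting LAMP-2 once PNGase F has acted, perhaps because its epitope depends on a glycan. Neither enrichment nor a sensitive scanner restores binding. I could end up with two dark lanes and no sizes to compare.

I'll order an antibody with demonstrated recognition of deglycosylated mouse LAMP-2. A rabbit antibody to the sugar-free cytoplasmic tail would let me keep GL2A7 in the other channel, provided it recognizes the isoform in my fractions.

I'll rehearse on ordinary lysate. The signal loss is not well documented and experience varies among labs, so I want to see what our two channels do.

For the expected position, about 390 mature residues times 0.11 kDa gives 43 kDa. O-glycans may add a little, so I'll keep the whole membrane and watch 40-50 kDa.

Each fraction gets split in two. Both halves go through the same denaturation and incubation, and only one receives enzyme. I'll also reprobe those lanes for LAMP-1 with C54H11, stripping thoroughly first because it is another rabbit antibody and the products run close together.

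If the GL2A7 channel goes dark while its mock stays bright and LAMP-1 drops cleanly, I'll suspect the epitope. A tail antibody band in that lane would confirm that LAMP-2 is still there. If the mock fades too, I need to look for proteolysis or a handling error. Darkness by itself won't tell me digestion was complete.

For the real samples, bands that meet after digestion will mean the pools differ in N-glycosylation.

Should the order fall through, Endo H with GL2A7 could compare maturation, since complex glycans resist it and a larger drop suggests less Golgi processing. It wouldn't answer the core size question, though, so the surface fraction stays frozen for now.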